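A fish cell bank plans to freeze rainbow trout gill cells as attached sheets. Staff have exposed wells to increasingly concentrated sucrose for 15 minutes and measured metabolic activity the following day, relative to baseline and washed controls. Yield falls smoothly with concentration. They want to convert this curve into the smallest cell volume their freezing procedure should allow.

At equilibrium, relative osmotically active volume is v = isotonic osmolality/applied osmolality. Write yield schematically as Y = f(v)g, where g represents solute-specific effects. One curve cannot separate these factors, and sugar does not guarantee g = 1: sucrose can hurt adherent endothelium more than nominally matched NaCl.

Equal osmolalities predict equal v, so dividing sucrose yield by NaCl yield cancels f and exposes solute dependence. Therefore, run both series together, verified by osmometry. Evidence across laboratories conflicts, so measure that ratio in gill cells. Calculate minimum v from an osmolality where both yields remain high.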